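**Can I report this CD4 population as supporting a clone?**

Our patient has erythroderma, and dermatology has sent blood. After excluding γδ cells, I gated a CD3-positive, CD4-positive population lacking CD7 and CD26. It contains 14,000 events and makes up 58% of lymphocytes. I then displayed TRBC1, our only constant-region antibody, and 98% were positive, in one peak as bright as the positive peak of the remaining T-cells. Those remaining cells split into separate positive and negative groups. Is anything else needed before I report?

Compare the population's peak with the patient's normal TRBC1-positive cells. You have done that, and they match, so go ahead and report it as supporting clonality.

Single-antibody staining causes trouble when the suspect cells are dim, lying between the negative and positive peaks. Such subsets can be artefacts even in healthy blood, and they stay indeterminate until independent gating and dual TRBC1/TRBC2 staining or another assay settle the matter. Your cells are fully bright, so that concern does not apply. You also selected them by antigen loss before viewing TRBC1, collected ample events, and have a well-separated internal control. There is no need to hold the report for TRBC2.

I would write: "An abnormal CD4-positive T-cell population lacking CD7 and CD26 accounts for 58% of lymphocytes and shows monotypic TRBC1 expression, supporting a clonal process."

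Add the absolute count as usual. With erythroderma, this raises concern for blood involvement by cutaneous T-cell lymphoma, including Sézary syndrome. The final diagnosis depends on the clinical findings, skin histology and the rest of the standard work-up.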